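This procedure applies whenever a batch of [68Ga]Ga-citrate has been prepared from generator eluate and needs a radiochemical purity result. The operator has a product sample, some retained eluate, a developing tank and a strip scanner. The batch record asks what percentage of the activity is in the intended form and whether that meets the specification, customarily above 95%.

1. Choose iTLC-SG strips for use with aqueous acetate. Although published procedures use Whatman paper, free 68Ga can separate on it into two peaks, at approximately Rf 0.2 and 0.95. The second overlaps the product and inflates purity, whatever integration limits are chosen.

2. Make the mobile phase with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. This provides about 0.1 M of each. Verify any variation before adopting it.

3. Develop eluate and product controls on their own strips, because behaviour is not consistent between laboratories and product alone cannot expose an overlap. Product should run near 0.9. Proceed only if eluate gives a lone peak near 0.1, with no activity in the product region. Otherwise, try iTLC-SG with methanol/acetic acid (9:1), or paper with acetone/glacial acetic acid (3:1), and check again. Avoid paper with methanol/10% ammonium acetate (1:1), which barely separates the two.

4. Load a few microlitres of sample and develop over approximately 8–10 cm. Match the handling of the controls so that their peak positions apply.

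5. Mark origin and product regions, meeting at the baseline around Rf 0.5, so that neither peak is cut.

6. Calculate purity (%) = 100 × product counts / total strip counts. Correct for background and decay first, since either can distort the ratio.

7. Run an additional iTLC-SG strip in acid-citrate-dextrose solution A, and calculate colloid (%) = 100 × origin counts / total strip counts. Free gallium and product both reach the front, so this cannot replace the acetate strip. Leave the purity figure unchanged, as it should already exclude colloid.

8. Interpret spike recoveries near the limit cautiously. Surplus citrate can complex the added gallium, giving a shortfall even when the strip works properly.

Do not extend this procedure to other gallium tracers without separate validation.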